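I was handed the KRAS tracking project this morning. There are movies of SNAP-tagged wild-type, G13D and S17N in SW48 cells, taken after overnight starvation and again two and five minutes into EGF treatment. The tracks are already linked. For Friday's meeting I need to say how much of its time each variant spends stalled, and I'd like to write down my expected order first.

I'm tempted to put inactive S17N last, but any slow partner can stall KRAS, including its activator. S17N hangs on to SOS1, which after EGF is trapped roughly twice as much as the effector BRAF. So I'll predict S17N, then G13D, then wild-type, with starved wild-type as my floor.

I need matching SOS1 and BRAF movies. Then I can weight each free or bound state's trapped fraction by the time spent there and add them up. Labs disagree on this ranking, so I'll check it here and see whether SOS1 knockdown frees S17N.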